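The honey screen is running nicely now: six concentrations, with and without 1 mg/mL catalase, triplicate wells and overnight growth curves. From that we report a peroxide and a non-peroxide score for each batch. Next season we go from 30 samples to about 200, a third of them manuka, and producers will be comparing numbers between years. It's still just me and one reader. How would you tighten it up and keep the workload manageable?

I'd put the effort into a frozen reference honey on every plate, and save time with endpoint readings for the non-manukas. Your present design needs about 100 reader nights for 200 samples.

1. Freeze several years' worth of single-use portions of one peroxide honey and one manuka, ideally at −80 °C. Report potency relative to these, and overlap any replacement with the old stock.
2. Check on your existing curves that one fixed time, say 18 hours, reproduces the scores. Then confirm that incubator-grown plates agree, and run six to eight at once, subtracting a time-zero reading. Keep 24-hour curves for manukas, since low doses mainly delay growth, which endpoints miss.
3. Replace triplicate wells with single series on two separate days, which captures more of the real variation. Five samples, both references and a row of controls fill a plate, giving about 80 plates, 27 of them kinetic. Vary positions and humidify to limit edge effects, and repeat samples whose runs disagree.
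4. Fix the inoculum, broth and time from dilution to inoculation. Dose catalase by units, since 1 mg/mL varies between lots, using the least that clears a peroxide spike in honey. Include growth, sterility and sugar-matched controls.
5. Check the manuka scores. Catalase at 1 mg/mL can also weaken inhibition by methylglyoxal (MGO), inflating the peroxide score and lowering the non-peroxide one. The size is uncertain, so for each catalase lot, run artificial honey with 200, 600 and 1,500 mg/kg MGO, diluted like your samples, with and without catalase.
6. Fit IC50s in one script, using curve area for manukas. Use the catalase arm for non-peroxide potency and the fold shift for peroxide contribution, and chart the references to set plate rejection limits.
7. Freeze samples on arrival and record their age. Manuka's MGO changes during storage, often rising at first, while peroxide activity tends to decline.

Expect many manukas to show little catalase shift, because they generate little peroxide and MGO dominates. Report peroxide as not detected unless catalase shortens their delay clearly more than the comparable MGO control's. They may need their own concentration range, and measuring MGO and peroxide in a subset would be a useful cross-check.

Before the season, run 10 to 15 retained samples by both methods on three days. That links old and new scores and tells you the smallest difference producers should treat as real. If endpoints disagree with the curves, keep kinetics for the affected samples.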